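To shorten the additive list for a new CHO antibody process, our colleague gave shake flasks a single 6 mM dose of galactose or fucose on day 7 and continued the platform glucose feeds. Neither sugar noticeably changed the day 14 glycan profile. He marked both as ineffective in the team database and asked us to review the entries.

Relabel both entries "inactive under this bolus regimen." Either sugar might still work once it displaces a sizable portion of glucose. He should repeat the flasks with total sugar mass fixed, using galactose for 10, 21, 42 or 83% of every feed, or fucose for 8, 17, 33 or 67%. He should watch residual glucose and compare glycans and titer with glucose-only flasks. Not all labs see a benefit, and dose or timing could explain it as well as ratio, so he should also run those doses and days without removing glucose.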